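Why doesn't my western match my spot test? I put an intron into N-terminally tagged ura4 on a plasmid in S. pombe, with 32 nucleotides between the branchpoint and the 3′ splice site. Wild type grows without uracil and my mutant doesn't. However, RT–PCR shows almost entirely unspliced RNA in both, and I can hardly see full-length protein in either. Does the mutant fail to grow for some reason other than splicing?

**Best answer:** You can't conclude that yet. Your wild type probably makes enough Ura4 to grow but too little to see, which leaves no room for a visible decrease in the mutant.

Keep that construct for spotting and find a stronger one for gels. Make versions at roughly 12, 16 and 21 nucleotides, checking that you haven't introduced a closer acceptor. Don't go down to about 6, where splicing suffers again. Put all versions through all three assays in both strains, since the best spacing depends on the intron.

For RT–PCR and westerns, pick the one with plenty of product in wild type and clearly less in the mutant. Both strains may well grow without uracil on it, although 5-fluoroorotic acid may still tell them apart.

Load the efficient version as a detection control, and look for truncated tagged protein to confirm expression. If those show up but both strains lack spliced product, go to a stronger reporter. Publish the series together so the plates and blots can be compared.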